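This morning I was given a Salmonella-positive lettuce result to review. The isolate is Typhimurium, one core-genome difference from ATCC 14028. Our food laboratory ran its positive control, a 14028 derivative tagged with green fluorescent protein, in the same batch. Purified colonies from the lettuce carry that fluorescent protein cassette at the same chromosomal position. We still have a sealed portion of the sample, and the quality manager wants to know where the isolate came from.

A match to 14028 would normally make me slow to blame the bench. Descendants of that strain turn up on produce and in livestock and rivers, and their core genomes can be identical to laboratory stocks. When similarity is the only evidence, calling it contamination can hide a real food source.

Here, though, the isolate carries our control's engineered cassette at the same position. Engineered markers indicate laboratory origin, and this one is in purified colonies, so stray DNA in the sequencing run does not explain it. We also handled that very strain in the same batch. The ordinary reading is right: our control got into the test through carry-over or a mix-up. I have no reason to start tracing farms.

I will follow our usual procedure, which is to invalidate the result, record the incident and review the other positives from that batch. We will check labelling and transfer steps, clean the work area and test the sealed portion with fresh media, apart from the control. The lettuce will be reported on that repeat test.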